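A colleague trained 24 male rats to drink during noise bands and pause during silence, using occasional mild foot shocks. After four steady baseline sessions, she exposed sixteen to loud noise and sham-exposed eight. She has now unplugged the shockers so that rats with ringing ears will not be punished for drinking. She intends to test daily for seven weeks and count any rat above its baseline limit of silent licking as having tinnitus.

Reconnect the shockers before testing begins. Unpunished rats lose their suppression, so even shams will cross the baseline limit and be scored as having tinnitus. Give both groups their final training schedule at each rat's established current. Shock no more than half of silent licks, spare the first two seconds of silence, and allow at most two shocks per preceding band and ten per session. Her concern is reasonable, since some apparent recovery could be relearning, but tinnitus-like licking can survive punishment this limited. Confirm throughout that shams stay within the limit.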